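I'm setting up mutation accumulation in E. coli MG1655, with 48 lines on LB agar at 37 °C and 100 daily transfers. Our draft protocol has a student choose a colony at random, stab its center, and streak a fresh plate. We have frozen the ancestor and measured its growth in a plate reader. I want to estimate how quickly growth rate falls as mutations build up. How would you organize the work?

Stabbing a random colony is the customary transfer, but it leaves the position within that colony anything but random. The starved center is thought to reward stress survival, and repeated sampling there produces slower, tougher lines, inflating your estimate. Edge sampling errs in the opposite direction. The essential change is to mix the whole colony before streaking.

1. Mark each plate before inoculation, and take the isolated colony closest to the mark at 24 hours.
2. Remove all of it, including the rim, while avoiding its neighbors.
3. Vortex it in 1 mL of sterile phosphate-buffered saline until it is fully dispersed.
4. Streak promptly, at a dilution you have found to give separate colonies.
5. Periodically plate dilutions to count viable cells per colony, N. Express the decline per generation, allowing about log₂N generations per transfer.

Faster mutants will still gain ground as each colony grows. Estimates of that remaining bias depend on the model, so simulate your 100 transfers at your measured N, with and without mutations affecting growth, and compare the outcomes with your lines.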